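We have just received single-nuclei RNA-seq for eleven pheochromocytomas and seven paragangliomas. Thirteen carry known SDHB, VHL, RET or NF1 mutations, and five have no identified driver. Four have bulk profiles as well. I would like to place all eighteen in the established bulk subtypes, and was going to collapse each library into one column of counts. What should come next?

Before collapsing anything, separate out the neoplastic nuclei, since they should supply your primary profile. Use chromaffin markers together with inferred chromosome gains and losses. Set aside cortex, stroma, leukocytes and diploid sustentacular cells, then add up the remaining raw counts.

Normal cells can make up almost none or most of these libraries, and that share need not match their share of bulk RNA. Left in, they can steer a tumor toward references with similar admixture. Even highly vascular subtypes can be recognized from tumor cells alone.

Quantile-normalize to the log-scale reference. Using your thirteen genotyped cases, average each gene's difference from its reference expectation for that genotype, and subtract this from all eighteen. Center the subtype-defining genes as in the reference, project onto its fixed map and label by neighbors. Treat a match to a cortical cluster as contamination.

Run your whole-library columns alongside, favoring the neoplastic calls in disagreements. Not every group finds the same benefit, so verify the choice with your four bulk profiles and subtype markers.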